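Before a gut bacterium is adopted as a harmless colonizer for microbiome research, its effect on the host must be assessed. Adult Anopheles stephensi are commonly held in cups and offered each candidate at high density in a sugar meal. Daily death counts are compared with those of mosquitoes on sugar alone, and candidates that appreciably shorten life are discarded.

A fair assessment requires separate drinking water. When the suspension is the only liquid, mosquitoes face water restriction as well as bacteria. Sugar controls cannot correct for this, because their meal supplies clean water. The distortion may be greatest for mild strains, costing their hosts a week or two against a few days for aggressive strains, so a useful colonizer could be wrongly discarded.

1. Equip the cups, including controls, with one cotton feeder of 10% sucrose, with or without bacteria, and another of sterile water. Space them to prevent wicking.
2. Leave water in place throughout and replace it daily. Renew all sugar feeders on the same schedule, and never put clean sugar beside the bacteria.
3. From the same cohort, prepare matched cups lacking water for every candidate and the control. If resources allow just one condition, choose the one with water.
4. At 24 to 48 hours, plate about six guts per group on selective agar, using spare cups from both conditions. Look for at least four positives in exposed groups and none in controls. Repeat the counts later to detect clearance.
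5. For each treatment, compute median survival with water minus median survival without. Fit a survival model with a strain-by-water interaction, accounting for cup and cohort, and report each condition separately.

Excess deaths that persist with water are unlikely to arise from thirst alone. Improved survival with unchanged gut loads points toward water stress. If loads fall too, reduced exposure or clearance may be responsible, and harmless colonization has not been demonstrated.

The evidence is narrow and concerns Serratia in Aedes, so the matched cups are the check on whether it carries over to another species, schedule or humidity. The mechanism is untested. The effect is not established at low doses and does not apply to larvae.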